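# Magnesium can make DNA origami stick to vesicles without cholesterol anchors

When you measure cholesterol anchoring of DNA origami by vesicle gel shift, it is usual to keep 10–15 mM Mg²⁺ present to protect the fold and to read any vesicle-dependent shift as anchoring. With Mg²⁺ present, however, origami can adsorb to vesicles nonspecifically, so a shift alone does not prove that the anchors work. The likely reason is that the ion bridges DNA to lipid headgroups. The evidence is qualitative gel images, and results differ between labs, so check it in your own system.

The effect is seen for a largely single-layer origami with small 7:3 DOPC/DOPE vesicles on agarose gels containing 10 mM MgCl₂. Whether it extends to other lipids, multilayer origami, lower Mg²⁺ levels or other assays isn't established. Your usual Mg²⁺ buffer is still right for folding and for lipid-free gels.

To prevent this adsorption, remove Mg²⁺ from the whole assay, including the sample, vesicles, gel and running buffer. Expect cholesterol-bearing origami then to shift progressively up the gel as lipid rises to about 0.5 mM, while anchor-free origami stays unshifted. Whether adding NaCl while keeping Mg²⁺ would be enough isn't established.

Exchange the folded origami into 50 mM HEPES, 500 mM NaCl, pH 7.6, with a 100 kDa centrifugal filter, and prepare the vesicles in the same buffer. Run a 1.5% agarose gel in magnesium-free 0.5× TAE at 65 V for 1.5 hours in an ice-water bath. Origami can remain intact in this sample buffer, but confirm this for your design by looking for intact shapes by atomic force microscopy after the exchange. Because mounting on mica can reintroduce divalent ions, also look for a single sharp band in a lipid-free gel lane.

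Before you interpret any shift, run your anchor-free origami with and without your highest lipid concentration, both under your usual Mg²⁺ conditions and under the Mg²⁺-free conditions above. Do not add extra NaCl to your usual buffer for this test, because it might mask the adsorption.

If the anchor-free origami does not shift in your usual buffer, keep that buffer. If it shifts under both conditions, look for another cause. If it shifts only in your usual buffer, switch to the Mg²⁺-free conditions, confirm folding, and measure anchoring there.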